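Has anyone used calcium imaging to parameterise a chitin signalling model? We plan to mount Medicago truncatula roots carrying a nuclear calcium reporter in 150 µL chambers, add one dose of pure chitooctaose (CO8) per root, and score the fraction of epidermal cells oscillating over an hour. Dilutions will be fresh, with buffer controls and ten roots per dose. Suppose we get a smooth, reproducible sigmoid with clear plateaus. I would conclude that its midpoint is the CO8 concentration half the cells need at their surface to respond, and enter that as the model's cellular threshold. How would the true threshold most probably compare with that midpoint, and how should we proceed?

Nuclear calcium oscillations are an established readout of chitin perception in Medicago, so the reporter suits the purpose. Fresh dilutions limit storage losses, buffer controls cover mounting responses, and one dose per root avoids carryover desensitisation. Ten roots should give reasonable precision.

What remains is whether the concentration you pipette is the one the cells see. At 10 nM, for example, 150 µL contains only 1.5 picomoles. That small supply meets chamber surfaces, mucilage and cell walls, where a poorly soluble chitin oligomer may stick. More importantly, roots secrete chitinases, and CO8 is a good substrate. It can be cut in the bath and while crossing the unstirred layer and wall, with nothing replenishing it during the hour.

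Cleavage does not simply remove the signal, because fragments such as CO4 and CO5 also trigger oscillations in Medicago. Some of the response could therefore belong to products, even with pure starting material. If these were much more potent than CO8, the bias could reverse, but I have no good reason to assume that, and continued digestion yields largely inactive pieces.

Would a clean sigmoid exclude such losses? No, because losing a similar fraction at each dose just shifts the curve to the right, and saturable removal can even sharpen it. Similar roots in identical chambers would reproduce that shift nicely.

So the true surface threshold is most probably lower than your midpoint. I am moderately confident of the direction, but cannot estimate the factor from this design. Repeat the doses around the midpoint under continuous perfusion, increasing flow until the curve stops moving, and measure intact CO8 and its fragments in the static chamber liquid by mass spectrometry. Enter the perfused midpoint as a probable upper bound on the cellular threshold, since losses within the wall can persist, and treat the static value as an apparent potency for that chamber.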